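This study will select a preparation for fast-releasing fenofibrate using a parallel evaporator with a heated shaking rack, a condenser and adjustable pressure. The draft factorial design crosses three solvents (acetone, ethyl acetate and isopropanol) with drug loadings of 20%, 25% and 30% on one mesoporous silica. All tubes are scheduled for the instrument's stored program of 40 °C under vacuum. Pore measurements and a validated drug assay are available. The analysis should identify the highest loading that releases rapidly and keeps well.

**Design.** Evaporation temperature will be added as the first factor, because it can outweigh solvent choice. The draft would rank only cool preparations, in which fenofibrate can crystallize, probably before it reaches the pores. Matching tubes will therefore be shaken, vented, at each solvent's atmospheric boiling point until no liquid shows. Only then will they be dried below 10 mbar for 30 minutes and checked for residual solvent. A hotter rack under vacuum would still leave the liquid boiling cool.

**Primary analysis.** Non-sink release will be followed for two hours to capture precipitation. Each hot and cool pair will be compared by f2 = 50 log10[100/√(1 + D)], with D the mean squared difference in percent released over the time points. Profiles scoring under 50 will count as different.

**Selection.** Temperature will be fixed before loading. Candidates will undergo calorimetry, diffraction and dissolution both fresh and after storage, since powder from acetone can start well and deteriorate.

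**Limits.** The approach rests on laboratory rotary evaporation with one silica, so the pairs will check that it transfers. They will not separate temperature from pressure.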